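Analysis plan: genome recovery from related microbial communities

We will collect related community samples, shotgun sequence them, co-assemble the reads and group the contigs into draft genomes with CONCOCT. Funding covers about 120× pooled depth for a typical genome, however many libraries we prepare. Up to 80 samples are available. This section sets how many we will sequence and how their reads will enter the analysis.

We will sequence 10–20 samples from contrasting conditions at 6–12× each, keeping a separate coverage profile for every sample. Using all 80 would push coverage toward zero, where sampling noise and pseudocounts distort CONCOCT's log-transformed profiles. If all 80 become necessary, we will instead bin raw read counts with a multinomial mixture, such as MetaGen, which benefits from additional samples. Because evidence for this trade-off is mixed, we will first simulate our budget across 5, 10, 20, 40 and 80 samples and compare precision, recall and adjusted Rand index.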